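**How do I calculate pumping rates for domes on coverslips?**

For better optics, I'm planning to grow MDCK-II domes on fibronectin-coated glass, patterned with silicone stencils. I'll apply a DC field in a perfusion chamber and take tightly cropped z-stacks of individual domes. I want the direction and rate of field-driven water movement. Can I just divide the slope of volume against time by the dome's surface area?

**Best answer**

Dividing the slope by area is the usual calculation, but it counts every loss of volume as pumping, including leakage and mechanical collapse. Tight cropping also hides what the rest of the sheet is doing. On collagen IV-coated plastic, MDCK-II domes deflate while the monolayer migrates toward the cathode, and inflate where the PI3K inhibitor LY294002 brings it almost to rest. Whether that switch carries over to fibronectin on glass is an open question, so test it on your coverslips.

First, widen the view to include the cells around each dome. Assign coverslips to field or no field, and split each set between inhibitor and vehicle.

Next, lift off the stencils, which can take up the compound. Your first attempt should use 25 µM LY294002, with a 60-minute preincubation at 37 °C and the same concentration flowing during imaging. Don't jump to 50 µM, a dose that reverses MDCK-II migration.

Record a one-hour baseline, four hours at a starting strength of 7.5 V/cm, and a three-hour recovery. Use 1 µm steps and ten-minute intervals. Measure sheet movement first, and list the treated domes whose neighbors hardly move. Only then calculate volumes relative to baseline.

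Let the results decide what comes next:

- If vehicle-treated domes swell in the field, you can work without the inhibitor.
- If treated sheets still travel, tune the dose and repeat.
- If domes shrink although their surroundings are still, check them for leaks.
- If inhibitor alone produces just as much swelling, the field gets no credit.
- If stalled domes swell more with the field than with inhibitor alone, report that difference as field-driven inflation under PI3K inhibition, in place of a pumping rate.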